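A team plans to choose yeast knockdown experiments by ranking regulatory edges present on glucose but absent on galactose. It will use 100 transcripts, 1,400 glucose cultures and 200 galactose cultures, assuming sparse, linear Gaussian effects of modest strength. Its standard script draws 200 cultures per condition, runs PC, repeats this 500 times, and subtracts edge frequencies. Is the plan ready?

Notice that the discoveries must come from the very dataset being trimmed. Balancing a comparison removes false contrasts caused by one side's greater sensitivity, but that same sensitivity is what exposes the true contrasts.

With six sevenths of the glucose cultures left out of every fit, real glucose-specific edges will appear only sporadically, and good knockdown targets will be passed over. In networks of this type, the missed edges usually damage the ranking more than the false ones would.

The script should change first. Bootstrap 1,400 glucose and 200 galactose cultures with replacement, and rank by glucose frequency minus galactose frequency. Treat the leaders as candidates, since weak shared edges can join them. Balanced draws belong to the reverse search: for galactose-specific edges, subsample 200 glucose cultures without replacement, and subtract those frequencies from the galactose bootstrap frequencies.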